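Bright markers in a lung organoid might suggest an excellent source of gas-exchanging cells, but that reading is hasty. Withdrawing growth signals while inhibiting LATS kinases gives strong markers, yet can leave unhealthy clumps that yield few intact cells, for unknown reasons.

Likewise, acetoacetate polymers given excess diaminopropane crosslinker can have the right nitrogen content but soften at lower temperatures. Linkers probably curl into rings instead of joining chains. In both cases, a convenient indicator stays reassuring while forcing the process erodes function.

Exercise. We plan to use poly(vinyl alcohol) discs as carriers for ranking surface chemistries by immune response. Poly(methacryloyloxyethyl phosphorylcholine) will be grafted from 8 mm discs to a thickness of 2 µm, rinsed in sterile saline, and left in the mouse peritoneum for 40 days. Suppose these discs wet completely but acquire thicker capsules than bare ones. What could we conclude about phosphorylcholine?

Solution. The chemistry is represented only by a heavily built version, and such versions can acquire defects that a simple indicator misses. Extensive grafting corresponds to the forceful medium or surplus linker, and wetting to the markers or nitrogen. Ranking phosphorylcholine as inherently fibrogenic would wrongly discard a useful coating.

On this gel, micrometre brushes can cause much worse fibrosis than no coating, probably by roughening it. The same polymer at about ten repeat units stays smooth and can prevent encapsulation, with hardly any change in contact angle. Before ranking it, graft fresh discs using 500 mM monomer and 50 mM sacrificial initiator. Verify surface phosphorus, check that roughness does not exceed that of bare discs, and repeat the capsule comparison.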